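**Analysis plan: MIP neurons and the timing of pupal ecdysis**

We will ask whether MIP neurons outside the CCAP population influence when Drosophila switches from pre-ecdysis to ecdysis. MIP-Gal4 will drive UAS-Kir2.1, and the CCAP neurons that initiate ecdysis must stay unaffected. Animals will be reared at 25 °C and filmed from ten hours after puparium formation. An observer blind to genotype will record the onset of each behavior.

**Primary genotype.** We will protect abdominal neuromeres 1–4 with Pburs-Gal80, keeping the more broadly expressed Burs-Gal80 as a backup. Both suppress MIP-Gal4 in these ecdysis-initiating cells, which co-express CCAP and bursicon. CCAP-Gal80, despite its name, leaves residual activity there. The resulting Kir2.1 could delay the switch and conceal an acceleration, although that bias has not been quantified.

**Validation.** Support for this choice comes mainly from qualitative staining in larvae. We will therefore substitute UAS-mCD8-GFP for Kir2.1 and stain every abdominal neuromere at the filmed stage. A line qualifies if CCAP-positive cells in neuromeres 1–4 lack GFP and target neurons keep it.

**Outcome.** Latency equals ecdysis onset minus pre-ecdysis onset. We will compare the primary genotype with parental, no-Gal80 and CCAP-Gal80 animals, reporting failures to switch separately. Completed ecdysis will not count as proof of protection.

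**Scope.** CCAP/MIP cells in neuromeres 8–9 are mapped as bursicon-negative and should remain silenced. We will consult the staining before attributing differences between lines to leakage or coverage.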